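Fluorescent tagging is meant to show where a protein lives. I read that in nematode neurons mNeonGreen forms spots by itself, probably by aggregating, so an evenly spread protein could seem to occupy organelles. A tag-only control and a different fluorophore help to expose this. My general note is that a label can supply the very behaviour being scored.

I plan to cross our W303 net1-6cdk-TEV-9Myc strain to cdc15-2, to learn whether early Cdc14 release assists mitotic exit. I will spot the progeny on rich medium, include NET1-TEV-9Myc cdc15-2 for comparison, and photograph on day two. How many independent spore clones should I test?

I too would be crediting a protein with whatever its labelled version does, with growth as my readout in place of spots. Tagged net1-6cdk reportedly worsens cdc15-2, but untagged it suppresses, and nobody knows why. Extra clones would only make me surer that the substitutions hinder exit.

The worm control doesn't carry over. That tag misbehaves alone, whereas mine might matter only on mutant Net1, leaving my tagged wild type looking innocent.

So I will first move just the substitutions into our wild type by scarless replacement, and sequence the whole gene through its native stop codon. Then I'll cross, germinate at 23°C, and spot perhaps four independent doubles beside cdc15-2 siblings, at temperatures on both sides of their growth limit.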